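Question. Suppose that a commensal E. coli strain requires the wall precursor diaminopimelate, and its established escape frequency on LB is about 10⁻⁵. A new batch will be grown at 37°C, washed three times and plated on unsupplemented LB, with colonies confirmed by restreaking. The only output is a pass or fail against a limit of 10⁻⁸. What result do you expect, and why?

Model answer. Carried-over supplement might suggest false colonies, but washing and restreaking deal with that.

More subtly, the assay scores only escapees that can also build a colony, and any such added demand hides some positives. Reporter cells can likewise miss α-synuclein seeds, possibly because the aggregates must also outpace cell division. For wall auxotrophs, LB can undercount relative to osmoprotective agar, probably because fragile escapees burst.

That bias could reverse a pass, but this strain already exceeds the limit a thousandfold on LB. Any missed escapees would only put it further over. Plate on LB as planned, divide confirmed escapees by viable cells plated, and expect about ten per million, which is a clear fail.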